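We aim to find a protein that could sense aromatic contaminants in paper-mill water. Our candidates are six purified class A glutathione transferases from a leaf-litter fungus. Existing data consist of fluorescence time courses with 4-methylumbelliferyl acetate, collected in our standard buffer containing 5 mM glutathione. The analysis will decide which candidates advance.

Every existing trace includes glutathione, which boosts some fungal class A isoforms but hides others that slowly cleave this ester unaided. Ranking those traces could eliminate good sensors.

We will therefore follow 2 µM protein with 200 µM ester for one hour, with and without glutathione, subtracting a separate enzyme-free blank for each. A clearly positive initial slope in either condition will qualify a candidate. Contaminant binding will be read as inhibition of the glutathione-free reaction, corrected for quenching. Because evidence across species is sparse, we will verify our assignments by glutathione titration and mock purification.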